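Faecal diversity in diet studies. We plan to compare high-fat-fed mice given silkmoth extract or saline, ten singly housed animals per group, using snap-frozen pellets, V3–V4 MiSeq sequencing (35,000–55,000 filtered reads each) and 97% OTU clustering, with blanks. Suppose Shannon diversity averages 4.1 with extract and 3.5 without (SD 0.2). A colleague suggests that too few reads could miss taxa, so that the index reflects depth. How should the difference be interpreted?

The obvious reading is that the extract raises faecal bacterial diversity. The difference of 0.6 is three times the standard deviation between animals, with a 95% confidence interval of roughly 0.4 to 0.8. Because the mice are housed singly, each counts as an independent replicate.

Read depth could undo this if the missed taxa contributed substantially to the index and one group were sampled much less completely. Shallow sequencing does miss rare OTUs, which matters when counting richness. Shannon diversity, however, depends mostly on common and moderately abundant taxa. Even at 35,000 reads, an OTU making up 0.1% of the community yields about 35 reads and is almost never missed.

The downward sampling bias is roughly the number of OTUs divided by twice the number of reads. Allowing a generous 1,000 OTUs, that is about 0.014 at 35,000 reads and 0.009 at 55,000, using natural logarithms. Even if every saline sample had the lowest depth and every extract sample the highest, the artificial gap would be around 0.005, about a hundredth of the observed difference. Rarefying to 35,000 reads would leave the means practically unchanged.

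The straightforward interpretation therefore holds. High-fat-fed mice given the extract have a more diverse faecal community than those given saline, equivalent to about 60 versus 33 equally abundant OTUs. This may reflect more taxa, more even abundances or both, and sequencing depth does not explain it.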